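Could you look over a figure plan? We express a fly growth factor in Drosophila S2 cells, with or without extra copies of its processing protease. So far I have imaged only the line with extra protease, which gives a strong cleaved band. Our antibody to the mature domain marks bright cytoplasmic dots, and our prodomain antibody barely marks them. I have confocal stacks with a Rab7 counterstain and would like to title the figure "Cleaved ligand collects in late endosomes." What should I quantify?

First find out whether those dots also appear without cleavage. Folding or a bound partner could conceal the prodomain inside endosomes, making intact precursor look processed. Your blot unfolds the protein and pools all compartments, so it cannot settle this.

1. Run the line without extra protease on a reducing blot. It qualifies as a control only if it has precursor and no detectable cleaved band.
2. Stain and image both lines identically with both antibodies, using at least three independent cultures.
3. For each antibody, calculate punctateness as 100 × standard deviation / mean intensity in each cell's cytoplasm, using summed stacks and excluding nuclei. Also calculate Pearson's correlation with Rab7 in three dimensions.
4. Compare the gap between antibodies across lines, using culture means.

A gap confined to the cleaving line supports your title, which you should confirm by blotting isolated endosomes. If the control also shows it, or no line qualifies, write that the endosomes hold ligand without an accessible prodomain epitope. That could be cleaved ligand, masked precursor, or both.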